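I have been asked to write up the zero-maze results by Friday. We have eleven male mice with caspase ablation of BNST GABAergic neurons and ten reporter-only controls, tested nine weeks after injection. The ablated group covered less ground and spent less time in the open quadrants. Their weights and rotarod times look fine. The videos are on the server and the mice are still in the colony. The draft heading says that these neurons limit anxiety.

I cannot support that heading yet. Nine weeks is long enough for this ablation to have caused epilepsy, and being put somewhere unfamiliar may trigger an attack. A mouse seizing or lying postictal in a closed quadrant would earn a high anxiety score. Good rotarod times say nothing about those particular minutes.

Today I can get the filenames coded and watch every video, from the moment of pickup if it was filmed. I will use modified Racine scores: facial movements (1), head nodding (2), one-sided forelimb clonus (3), bilateral clonus with rearing (4), falling (5) and death (6). I will also search the colony log for animals found dead.

Clean footage would not rule out subtle events, so my essential request is video-EEG on the maze. Both groups need frontal and parietal skull screws, a cerebellar reference and synchronized acquisition at 1 kHz. Once they heal, I want several days at home, followed by the transfer and the test. I will use a different room so that the setting is new again.

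For analysis, I will fix detection thresholds from baseline and control EEG, then examine every immobile bout for spikes or high-amplitude discharges with flattening afterward. I will tabulate seizure incidence by group and give open-quadrant percentage and speed with and without ictal and postictal time. Recovery of the trace will decide where each exclusion ends.

I should stay cautious either way. A persistent gap might come from chronic epilepsy, and a few quiet days cannot exclude infrequent or deep seizures. The novelty link is only anecdotal, so I will compare event rates at home and on the maze. For the next cohort, I will propose acute reversible inhibition or an earlier test, also with EEG.

Friday's draft will say that ablation reduced exploration, and that seizures are a possible cause we have yet to assess.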